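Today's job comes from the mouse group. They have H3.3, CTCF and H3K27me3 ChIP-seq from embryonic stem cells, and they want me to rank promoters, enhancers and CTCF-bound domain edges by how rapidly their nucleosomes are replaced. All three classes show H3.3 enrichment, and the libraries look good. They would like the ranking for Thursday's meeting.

I can rank enrichment by Thursday, but replacement needs another measurement. In fly cells, low-salt H3.3 and new-histone labeling rise together at GAGA factor sites, yet at dCTCF-bound H3K27me3 boundaries H3.3 peaks while labeling dips. Genome-wide agreement therefore guarantees nothing for any one class.

That comes from a single fly line, so I can't assume mouse edges are slow either. I'll request metabolic labeling in these stem cells, compare each class's peak position with its flanks, and account for nucleosome occupancy. Labeling will decide the order. Until then, my slide says only "H3.3 enrichment."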